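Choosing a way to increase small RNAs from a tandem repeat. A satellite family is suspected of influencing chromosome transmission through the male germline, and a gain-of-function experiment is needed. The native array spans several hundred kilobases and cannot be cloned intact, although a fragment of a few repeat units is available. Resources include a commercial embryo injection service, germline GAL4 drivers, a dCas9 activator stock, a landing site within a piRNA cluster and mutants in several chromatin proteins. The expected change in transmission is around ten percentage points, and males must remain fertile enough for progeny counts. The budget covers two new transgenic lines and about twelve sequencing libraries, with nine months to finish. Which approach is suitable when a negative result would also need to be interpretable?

Insert the repeat fragment into the piRNA cluster, provided that cluster is active in testes. This adds small RNAs without directly manipulating the array. Chromatin mutants affect many loci and often fertility, while dCas9 activation confounds small RNAs with array transcription.

1. Check published testis small RNA data for cluster activity before ordering injections.
2. Make two lines at that site, one with the repeats and one with neutral DNA of equal length. Allow three to four months, match backgrounds and transmit both maternally.
3. Design both so that loxP sites flank all markers, including any at the landing site. Allow six more weeks to excise with Cre, cross Cre out and confirm by PCR. A strong marker promoter inside a cluster may sometimes mask an effect even when small RNAs rise.
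4. Sequence three testis libraries per line in the assayed genotype, normalizing to miRNAs or spike-ins. Set a success threshold beforehand, remembering that less than twofold may suffice. Reserve six libraries for a later generation or a second condition.
5. Check for an effect on native satellite transcripts by RT-qPCR or RNA FISH, which also reveals the stages affected.
6. Count about 50 to 100 offspring from each of 30 males per genotype. This should resolve ten points unless males vary greatly. Record brood sizes, and use transmission through females to control for viability.

A negative result is interpretable if the markers are gone, small RNAs rose, the target responded and the confidence interval excludes a ten-point change. It applies only to the dose, haplotype, RNA class and stages tested. Activating the native array with dCas9 or a mutant such as kipferl can provide corroboration, but only if replicated sequencing confirms that its small RNAs rise in testes of your assayed genotype.

If the cluster is weak in testes, or siRNAs are the suspected agents, spend the two lines on a GAL4-driven repeat hairpin and a control hairpin, using bam-GAL4 for late spermatogonia and early spermatocytes.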